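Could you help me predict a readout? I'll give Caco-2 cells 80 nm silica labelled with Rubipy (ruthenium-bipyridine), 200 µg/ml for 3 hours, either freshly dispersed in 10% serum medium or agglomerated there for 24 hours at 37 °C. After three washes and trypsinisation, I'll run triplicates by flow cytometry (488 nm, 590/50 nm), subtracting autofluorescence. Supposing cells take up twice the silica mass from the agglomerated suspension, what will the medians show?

The background-subtracted signal is cell-associated silica mass multiplied by fluorescence per unit mass, so the first question is whether agglomeration changes that second factor.

To erase a twofold difference, brightness would have to halve. Rubipy has a large Stokes shift and is little prone to self-quenching or reabsorption. It also sits within the silica, which partly shields it from oxygen and keeps nearly all dye molecules in neighbouring particles too far apart to interact. Clumping therefore barely changes their surroundings, and both preparations end up packed in endosomes anyway. Some dye could leak during 24 hours at 37 °C, but losing half is unlikely for well-incorporated dye. Comparing the resuspended preparations and their supernatants in a fluorimeter would check this.

Uneven delivery could also make the median lag behind the mean if a few cells captured huge agglomerates. At 200 µg/ml, however, most cells should encounter abundant material, so the whole population should shift. Washing and trypsinisation should limit the contribution from clumps stuck outside.

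The agglomerated sample should therefore show roughly twice the autofluorescence-subtracted median of the freshly dispersed sample, perhaps with a broader distribution. The raw medians will differ by somewhat less because both include background.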